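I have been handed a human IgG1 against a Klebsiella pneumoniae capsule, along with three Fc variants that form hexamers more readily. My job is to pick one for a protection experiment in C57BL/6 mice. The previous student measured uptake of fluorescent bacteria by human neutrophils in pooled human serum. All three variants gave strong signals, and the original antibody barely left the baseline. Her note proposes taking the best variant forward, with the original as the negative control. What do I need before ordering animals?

Her curves describe human complement, but my animals will supply their own. A wild-type IgG1 that looks almost dead in human serum can drive uptake in mouse serum and protect mice. My "negative control" might work, so mouse serum has to go into the selection assay.

I can keep the human neutrophils. Despite its weak reputation, mouse complement can support them at just 2.5% serum. I'll use C57BL/6 serum at that level, raising it only if a positive control barely clears background. Alongside it I'll run 2.5% pooled human serum depleted of IgG and IgM.

First I'll confirm that all four antibodies bind equally. Then I'll titrate them twofold from 8 µg/mL, opsonize the fluorescent challenge strain for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes, and fix.

Each serum needs no-antibody wells, an irrelevant IgG1, and every candidate in serum heated to 56°C for 30 minutes. Without heated mouse serum, I couldn't credit the mouse signal to complement. Confocal microscopy will tell me whether the bacteria are inside.

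Within each serum, I'll divide the parent concentration by the variant concentration giving equal mean fluorescence, reporting a lower bound if the parent never gets there. I must keep raw values, since normalizing to the parent would hide its change between sera.

The mouse curves will choose my candidate, preferably one also active in human serum. I'll confirm finalists in 5% normal human serum, with its natural antibodies. If the advantage shrinks in mouse serum, I'll plan for a smaller effect, though the variant may well still win.

The evidence for this is thin and comes from pneumococcus, and these curves can't give me a protective dose. I'll check by giving the parent at the variant's dose and three times that, measuring bacteremia and survival separately in each sex.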